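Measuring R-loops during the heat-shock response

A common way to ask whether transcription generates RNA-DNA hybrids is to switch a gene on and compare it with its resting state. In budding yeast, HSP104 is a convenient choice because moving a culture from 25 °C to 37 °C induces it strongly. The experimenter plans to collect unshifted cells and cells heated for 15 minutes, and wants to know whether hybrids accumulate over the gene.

The choice of assay decides the result. S9.6 immunoprecipitation of extracted DNA (DRIP) shows no induction at HSP104, even while detecting hybrids at constitutive YEF3. Crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows a rise. Hybrids probably do form at the gene. They may be too fragile, short or sparse to register in DRIP.

For R-ChIP, express FLAG-tagged RNase H1 from a tet-off promoter by withdrawing doxycycline for 16 hours. Fix heated and unshifted cells at their culture temperatures in 1% formaldehyde for 10 minutes. Quench, lyse and sonicate, then capture the enzyme on anti-FLAG agarose. Recover the DNA and determine percent input by qPCR.

This value reports where the enzyme sits, and an overexpressed enzyme could crosslink to busy chromatin without binding hybrids. An empty-vector strain contains no tagged enzyme and cannot expose such binding, so process a tagged hybrid-binding-deficient mutant as well. Overexpression can also weaken R-loop-linked phenotypes, which should therefore be measured without it too.

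Accept the signal as evidence of induced hybrids only when its rise exceeds that in both control strains.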